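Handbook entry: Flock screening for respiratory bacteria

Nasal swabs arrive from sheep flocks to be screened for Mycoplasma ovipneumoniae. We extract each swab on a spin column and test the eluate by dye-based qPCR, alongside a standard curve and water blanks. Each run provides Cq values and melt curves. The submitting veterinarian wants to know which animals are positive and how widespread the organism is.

These eluates begin as mucus, debris and host cells, and columns can leave enough inhibition to erase a real signal.

1. Test every extract both neat and at 1:10, including neat negatives. Expect dilution to add positives, possibly severalfold, because relieving more than 3.3 cycles of delay outweighs the lost target.
2. Accept either well if its melt peak is correct, since dilution can also lose weak positives.
3. Subtract neat Cq from diluted Cq. Uninhibited extracts give about 3.3, so clearly smaller or negative values indicate inhibition.
4. Count dilution-only and neat-only positives to choose the working dilution. The worst extracts have no neat Cq and disappear from averages.
5. Report nasal results as detectable shedding, because even diluted extracts can miss most carriers.
6. Request nasopharyngeal swabs for carriage questions. They give more target, less background DNA and less inhibition.

The supporting evidence is limited, so check your own kit and assay. If the difference stays near 3.3 and dilution rescues nothing, use neat DNA.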